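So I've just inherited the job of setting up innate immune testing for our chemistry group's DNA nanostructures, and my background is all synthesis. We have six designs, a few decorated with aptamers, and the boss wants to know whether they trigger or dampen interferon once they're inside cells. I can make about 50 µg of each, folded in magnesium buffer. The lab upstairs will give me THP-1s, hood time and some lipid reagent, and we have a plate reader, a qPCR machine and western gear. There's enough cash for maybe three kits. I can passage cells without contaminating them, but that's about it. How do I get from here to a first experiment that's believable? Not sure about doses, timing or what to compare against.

I'd transfect each design alone to test triggering, and ahead of a known stimulus to test dampening. Start with the controls, so you learn the assay without spending your structures.

1. Buy a human IFN-β ELISA, an endotoxin assay and an LDH toxicity kit. You'll also need herring testis DNA, 2′3′-cGAMP and qPCR reagents, which upstairs may share.
2. Remove excess strands by ultrafiltration or PEG precipitation, and test for endotoxin, aiming below 0.1 EU/ml in the well. Check folding on a gel after incubation in medium at 37 °C, because low magnesium and serum nucleases can destroy structures.
3. Seed 100,000 cells per well in 96-well plates with 25 ng/ml PMA overnight, then rest them for a day or two without it.
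4. Pilot herring testis DNA at 0.1 to 2 µg/ml, using about 2 µl lipid per µg. Proceed once you get clear interferon with little death.
5. Transfect designs at 0.1, 0.3 and 1 µg/ml in 100 µl, in triplicate, and collect medium at 18 hours for ELISA and LDH. Three independent runs use under 5 µg each.
6. Include untreated cells, lipid with folding buffer, herring testis DNA, unfolded strands, and aptamer-free or scrambled-aptamer versions. Match DNA mass and magnesium throughout.
7. For dampening, give the design four hours before a half-maximal dose of herring testis DNA. Repeat with cGAMP, which bypasses the DNA sensor cGAS, to help locate any block. Compare against the scrambled version, since competition for delivery can mimic inhibition.

Check your aptamers for runs of guanines. Some transfected G-rich DNA shuts down translation in THP-1s, which looks like dampening, though folded structures may differ. If interferon protein falls but IFNB1 mRNA doesn't, add 1 µg/ml puromycin for ten minutes, six hours after transfection, and blot for puromycin against total protein. Less signal than with a G-to-T version indicates shutdown. Normal secretion of CXCL10, a common stand-in for interferon, won't exclude this, because its translation can escape.

Before believing a negative, check uptake with a fluorescently labelled version, as shapes transfect differently. If the ELISA signal is weak, qPCR for IFNB1 and IFIT1 at six hours is more sensitive. Confirm hits with a phospho-IRF3 western at three to four hours and, if you can borrow them, cGAS or STING knockout cells.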